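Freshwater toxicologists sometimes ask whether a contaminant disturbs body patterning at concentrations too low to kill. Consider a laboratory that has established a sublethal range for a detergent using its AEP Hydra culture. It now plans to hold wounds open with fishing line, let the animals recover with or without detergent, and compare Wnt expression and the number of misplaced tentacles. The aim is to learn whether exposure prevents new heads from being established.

Inhibition can be measured only if untreated animals respond. AEP may give a baseline of essentially zero, making an active compound look harmless. Use Basel or 105, which form ectopic oral structures after prolonged injury. Early Wnt expression is no substitute for counting, because it rises in all three strains.

Cut away the head and foot, immediately pierce the midcolumn transversely, and leave the line for 12 hours. Transfer the animals to test or control medium, and record ectopic tentacles per animal four days after injury. Untreated Basel prepared this way provides the positive control, and impaled intact animals provide the negative. As a reference inhibitor, 5 µM iCRT14 should lower counts relative to 0.05% DMSO.

An aboral version requires 12 hours of lengthwise threading followed by removal of the oral half. Otherwise, suppression from the regenerating oral end keeps even untreated counts near zero.

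Support for the strain difference is narrow and comes from transverse wounds. Establish the untreated frequency in local stocks before choosing group sizes.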